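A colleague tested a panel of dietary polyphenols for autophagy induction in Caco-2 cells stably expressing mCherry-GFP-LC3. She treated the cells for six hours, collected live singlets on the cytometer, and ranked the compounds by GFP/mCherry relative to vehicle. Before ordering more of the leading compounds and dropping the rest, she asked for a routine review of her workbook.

No compound should be dropped yet. The ranking relies on mCherry as a fixed reference, although it can disappear almost as fast as GFP over this interval. A compound that drives complete flux could rank below one that delivers LC3 to lysosomes without increasing its breakdown.

She should rescore the colours individually, after a repeat that includes identically dosed cells expressing mCherry-GFP without LC3. That line corrects for nonspecific changes, which matter when real losses may be only about a fifth.

Within each channel, the score is 1 − [(treated/vehicle in LC3 cells) / (treated/vehicle in control cells)], using same-plate medians. The GFP score measures autolysosome formation and selects candidates. The mCherry score shows whether degradation follows. Negative values indicate inhibition. Cutoffs should come from vehicle variation in at least three independent experiments, and hits need a dose series and LC3 immunoblots with and without bafilomycin A1.

Laboratories do not all see this behaviour, so she should check red intensity over time. Her ratio remains defensible wherever mCherry proves stable under treatment.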